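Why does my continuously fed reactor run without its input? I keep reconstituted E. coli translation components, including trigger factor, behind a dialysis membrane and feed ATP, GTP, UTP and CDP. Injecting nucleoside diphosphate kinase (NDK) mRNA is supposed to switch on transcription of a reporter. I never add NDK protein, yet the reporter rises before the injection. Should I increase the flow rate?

Faster flow will not remove the likely cause, which is host NDK trapped behind the membrane with your proteins. Rebuild without trigger factor first. Translation does not need that chaperone, and even stringent repurification can leave it rich in NDK activity. Give the other tagged proteins two stringent affinity purifications, and wash your ribosomes with high salt and detergent. Expect translation output to drop somewhat. Support for this is limited to one group's preparations, so verify that your uninjected reactor stays quiet and that adding the mRNA turns it on.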